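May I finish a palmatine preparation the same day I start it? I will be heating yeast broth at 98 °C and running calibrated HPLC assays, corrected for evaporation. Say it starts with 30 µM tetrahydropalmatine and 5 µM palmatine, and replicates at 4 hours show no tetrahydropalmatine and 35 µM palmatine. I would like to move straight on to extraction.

Yes, on those numbers you can stop. Heating for about 36 hours pays when the precursor has vanished but much of it has yet to appear as product, as commonly happens in yeast broth. Your balance would already be closed. Subtracting the initial 5 µM palmatine from the final 35 µM gives 30 µM newly formed, equal to all the tetrahydropalmatine you started with. Nothing remains for extra heating to recover. Take the broth off at 4 hours, cool it, and begin the extraction.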